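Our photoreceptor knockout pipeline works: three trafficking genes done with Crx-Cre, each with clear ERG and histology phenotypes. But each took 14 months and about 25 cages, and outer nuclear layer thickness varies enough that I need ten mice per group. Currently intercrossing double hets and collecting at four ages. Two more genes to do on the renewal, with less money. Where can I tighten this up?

Keep Crx-Cre, and save the money on the cross and the four collections. Intercrossing double hets gives at best three knockouts in sixteen pups. Breed Cre-positive flox/+ mice to flox/flox for one in four, then Cre-positive flox/flox to Cre-negative flox/flox, provided the knockouts are healthy and fertile. Half of each litter will be knockouts and the rest their controls. Genotype for the deleted allele too, to catch germline recombination. If your earlier Cre-only controls were normal on this background, one small confirmatory group should do.

Next, follow one cohort with OCT and ERG instead of killing a group at every age. OCT is practical from about three weeks, and each mouse becomes its own baseline. Take histology at the end, plus four or five mice per genotype before thinning starts, when mislocalised cargo is easiest to interpret. That is about 30 mice per gene instead of 80, which should justify hourly OCT fees. Without OCT, let serial ERGs guide you to two collection ages. Either way, use one eye for sections and the other for protein or EM.

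Before reducing group size, find out how much of the scatter comes from measurement. On your existing slides, use only vertical sections through the optic nerve head and count rows of nuclei, blinded, at fixed distances either side, averaging three sections per eye. If sections from one eye disagree, the problem is orientation or sampling. If mice disagree, check for patchy deletion, differences in rack lighting, and segregating rd8 or Rpe65 Leu450Met. Cutting the standard deviation by a quarter takes you from ten mice to about six at similar power.

I would budget 10 to 12 cages per gene and about a year, since the initial generations cannot be hurried. Start both genes from one shared Cre colony, and set up the final breeders together so that litters can share recording sessions.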